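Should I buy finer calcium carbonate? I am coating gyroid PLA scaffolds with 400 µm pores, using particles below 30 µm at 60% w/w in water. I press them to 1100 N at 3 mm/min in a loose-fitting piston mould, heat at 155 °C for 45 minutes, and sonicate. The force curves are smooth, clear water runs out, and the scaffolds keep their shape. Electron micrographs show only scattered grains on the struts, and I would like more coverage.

Keep your powder and raise the piston speed to about 100–200 mm/min. Those grains already fit through the pores with plenty of room. At 3 mm/min, the water you see has probably left too early, making the slurry too viscous to travel inward. The machine reaches 1100 N regardless.

Use displacement control at the higher rate for the entire stroke, stopping at your existing force. Try a sacrificial scaffold first, because overshoot could take it past yield. An earlier force cutoff is the first remedy for that.

Bake as before without removing the compacted powder, then cool, sonicate in water for 30 minutes and dry. A good result has mineral making up around 6–8% of the final weight and covering about 60% of the surface in thresholded micrographs. Include a section through the centre.

Support for this effect is still thin, and the cause has not been demonstrated. You can check it in your own mould by plotting mass gain against speed with everything else unchanged, then choosing a rate where the curve flattens.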